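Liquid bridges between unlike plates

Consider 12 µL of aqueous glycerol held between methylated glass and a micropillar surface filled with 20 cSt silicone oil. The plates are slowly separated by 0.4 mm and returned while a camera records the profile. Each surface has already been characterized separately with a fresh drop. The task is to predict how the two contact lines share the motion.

Neither the dry angles nor an assumption of lubricated glass is safe here. Oil cloaks the bridge, but may only partly wet the glass, collecting in a ridge that pins. Expect the infused end to do nearly all the sliding. The glass end changes angle instead, covering about twice its dry range in a sloping loop without advancing or receding plateaus. Plot angle and radius against gap for each plate, and use those curves for prediction. This explanation rests on indirect evidence from one system, so confirm transfer with dyed oil.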